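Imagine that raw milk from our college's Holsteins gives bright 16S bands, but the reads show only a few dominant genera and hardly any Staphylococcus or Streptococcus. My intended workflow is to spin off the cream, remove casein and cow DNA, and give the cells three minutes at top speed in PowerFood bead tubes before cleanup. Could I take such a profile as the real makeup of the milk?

Not yet. Beating alone gives less diversity and smaller shares of those genera than enzymes, heat and briefer beating combined, with similarly bright bands.

Re-extract using half an hour of lysozyme plus mutanolysin, half an hour of proteinase K, heat, beads and the column. Labs report mixed results, so run your milk without enzymes alongside.

Harder beating isn't necessarily better, either. Try gentle and hard settings on a known whole-cell mixture of staphylococci, streptococci, Gram-negatives and Corynebacterium, and use the one that recovers its proportions best.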